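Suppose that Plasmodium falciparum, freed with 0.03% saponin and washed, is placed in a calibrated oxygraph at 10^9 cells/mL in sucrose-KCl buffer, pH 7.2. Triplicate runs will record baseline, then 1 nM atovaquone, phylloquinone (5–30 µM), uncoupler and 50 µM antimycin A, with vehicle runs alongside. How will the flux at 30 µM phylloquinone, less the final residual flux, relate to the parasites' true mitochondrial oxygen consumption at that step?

An oxygraph records all oxygen loss from the chamber, whether from respiration, other chemical reactions or the electrode itself. Antimycin A blocks complex III, and because P. falciparum has no alternative oxidase, 50 µM should stop essentially all electron flow to its terminal oxidase. The remaining flux estimates the background, and subtracting it is valid if that background is similar at the two steps.

The point to consider is whether phylloquinone consumes oxygen by redox cycling. It is a much poorer redox cycler than menadione, since its ring is fully substituted and its long tail keeps it in membranes. It is also still present at 30 µM when the residual is recorded, so any steady oxygen consumption it causes appears in both readings and cancels. A serious error would require that side reaction to be both fast and strongly altered by the final additions, which is unlikely here. The uncoupler has little effect on the residual once complex III is blocked, and the vehicle runs will show solvent effects or drift.

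The difference should therefore be a good estimate of true mitochondrial oxygen consumption at that step, within the scatter of the triplicates, provided both readings come from stable plateaus with ample oxygen remaining. It represents the respiration of freed parasites in this buffer with 1 nM atovaquone and 30 µM phylloquinone present, including whatever inhibition the atovaquone is still exerting.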